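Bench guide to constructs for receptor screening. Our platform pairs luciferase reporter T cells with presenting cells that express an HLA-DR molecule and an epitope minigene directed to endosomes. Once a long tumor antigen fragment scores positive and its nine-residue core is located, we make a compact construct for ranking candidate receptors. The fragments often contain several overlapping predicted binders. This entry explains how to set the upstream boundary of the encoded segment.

Most people first keep just two residues ahead of the core, preserving the standard backbone contacts while deleting neighboring binders' anchors. That can weaken the intended epitope severalfold and make useful receptors look poor.

1. Encode four native residues before the core, positions P-4 through P-1. The outer pair can support stimulation, possibly by stabilizing MHC binding.
2. Do not count vector glycines toward those four, as they only partly substitute for native side chains.
3. Leave overlapping binders in this stretch unless disrupting them raises activity or the screen demands one register. Their interference may cost less than their removal.
4. Preserve the core, since improved anchors can spoil receptor recognition.
5. Check the boundary with synthetic peptides, whose dose you control. Include the parent, starts at P-4, P-3 and P-2, and a double glycine replacement of P-4 and P-3, all with matching C-termini and end groups.
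6. Fit light = baseline + (maximum − baseline) × dose / (EC50 + dose). Trim further only when repeats preserve EC50 and maximum, then confirm in the minigene. Support for the four-residue default is narrow, and epitopes differ.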